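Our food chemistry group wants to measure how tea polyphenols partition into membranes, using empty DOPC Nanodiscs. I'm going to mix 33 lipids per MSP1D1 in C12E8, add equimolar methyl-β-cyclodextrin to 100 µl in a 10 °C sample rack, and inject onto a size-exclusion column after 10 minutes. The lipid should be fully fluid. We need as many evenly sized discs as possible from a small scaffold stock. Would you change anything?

A fluid lipid does not guarantee a good disc peak. When methyl-β-cyclodextrin removes C12E8, cool DOPC mixtures give fewer, less uniform empty discs, and the peak is lower, wider and earlier than after warm assembly. Your 10 °C rack would therefore waste scaffold, and you should not count on a longer wait to recover it. Keep your ratios, but prewarm the mixture for 5 minutes at 30 °C. Add the cyclodextrin, mix immediately and hold at 30 °C for 10 minutes. Then spin and run the column at 4 °C.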